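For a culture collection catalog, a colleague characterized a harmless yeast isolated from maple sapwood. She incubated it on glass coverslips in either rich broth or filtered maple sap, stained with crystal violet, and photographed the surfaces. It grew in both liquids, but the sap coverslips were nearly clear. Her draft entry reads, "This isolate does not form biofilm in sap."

That entry may record a false negative, since glass lacks the cellulose lining this yeast's habitat. She should repeat the assay with plain coverslips beside ones bearing carboxymethyl cellulose–dopamine. To prepare these, add 20 µL of 1 M NaOH to each mL of 20 mg/mL conjugate, apply overnight at 37°C, and rinse three times. She should then compare stained area fractions, correcting each against a yeast-free coverslip of the same kind. The coating can multiply bacterial coverage, but evidence is slight even there, so her comparison must establish whether yeast benefits.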